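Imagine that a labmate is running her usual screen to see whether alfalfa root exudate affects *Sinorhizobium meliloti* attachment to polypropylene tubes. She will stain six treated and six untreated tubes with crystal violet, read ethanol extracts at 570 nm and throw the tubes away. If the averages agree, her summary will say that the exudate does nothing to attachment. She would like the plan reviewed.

The tubes would be discarded too soon, because matching extracts say nothing about undissolved dye. Robust Pseudomonas biofilms on glass retain more stain after ethanol when grown with low-molecular-weight DNA, despite similar ethanol readings. For rhizobia on plastic, assume neither that bias nor complete recovery.

She should drain all twelve tubes, add equal volumes of 10% v/v acetic acid for 1 hour and read at 570 nm. Ethanol often proves adequate, and her comparison stands if the acid readings are negligible or proportional to the ethanol readings alike in both groups. Otherwise, she should report each fraction separately throughout the screen.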